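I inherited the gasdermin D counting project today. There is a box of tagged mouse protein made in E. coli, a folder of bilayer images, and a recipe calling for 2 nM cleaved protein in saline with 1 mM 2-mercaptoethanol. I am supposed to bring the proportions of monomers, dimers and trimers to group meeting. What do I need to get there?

These spots come from protein that stayed through washing, so failures may be invisible. Millimolar mercaptoethanol suppresses that retention at 2 nM, which makes the old images doubtful. I'll remove reductant from buffers and both protein and caspase stocks, then count spots per area before sizing anything. Results elsewhere conflict, so I'll check against a 1 mM add-back. I also can't assume bacterial protein has free cysteines needing protection. I'll test for S-acylation by blocking with N-ethylmaleimide, treating with or without hydroxylamine, capturing thiols and blotting alongside C192A.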